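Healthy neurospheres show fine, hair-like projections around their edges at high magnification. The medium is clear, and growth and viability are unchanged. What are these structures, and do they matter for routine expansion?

These are almost certainly microspikes, the fine, actin-rich filopodia that cells extend from the surface of a sphere. They are a normal feature of healthy neurospheres, and you don't need to change anything for routine expansion. Cells use them to probe their surroundings and make contacts, and they show up best under phase contrast as you focus through the rim. They are sometimes called cilia, although true primary cilia are generally too small to pick out on a culture microscope.

With clear medium and unchanged growth and viability, there is no reason to suspect contamination or add antimicrobials. Fungal hyphae would be thicker, much longer and often branched, and would spread beyond the spheres within days.

Keep passaging by size, usually at about 100 to 200 µm and before the centers darken, since larger spheres develop poorly nourished cores and are harder to dissociate. The projections disappear on dissociation and return as new spheres form.

The change that would matter is spheres sticking down, flattening and sending long, thick processes across the plastic, with cells migrating outward. That indicates attachment and sometimes early differentiation, and fresh growth factors and a low-attachment vessel usually correct it. A gentle tap tells you which you have, because free spheres drift.

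A photograph of the current cultures would make a useful reference for new lab members, who often mistake microspikes for something growing on the cells.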